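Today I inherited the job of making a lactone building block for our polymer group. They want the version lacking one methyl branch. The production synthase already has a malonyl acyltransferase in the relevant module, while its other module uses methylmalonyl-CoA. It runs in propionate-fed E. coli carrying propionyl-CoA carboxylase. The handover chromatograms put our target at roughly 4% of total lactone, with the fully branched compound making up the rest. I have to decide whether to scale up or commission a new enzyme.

Before I pay for either, I need to know what this enzyme does when it has enough substrate. Our feed generates methylmalonyl-CoA, but fatty acid synthesis competes for a small malonyl-CoA pool that dwindles after growth stops. A sound enzyme could produce this mixture, and a bigger vessel would just give me more of it.

I will integrate Rhizobium trifolii matC and matB under lacUV5 so the cells can take up and activate malonate. At an OD600 of 0.6 in rich defined medium, I will cool to 18 °C, add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate, and harvest six days later. Controls will omit the genes, the malonate or both.

I need both absolute titres, because losing the branched product would also improve the ratio. A hundredfold shift is plausible, though not assured for our domain. If nothing moves, I will measure malonyl-CoA before ordering anything. I should also warn the polymer group that even success might mean only around a milligram per litre.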